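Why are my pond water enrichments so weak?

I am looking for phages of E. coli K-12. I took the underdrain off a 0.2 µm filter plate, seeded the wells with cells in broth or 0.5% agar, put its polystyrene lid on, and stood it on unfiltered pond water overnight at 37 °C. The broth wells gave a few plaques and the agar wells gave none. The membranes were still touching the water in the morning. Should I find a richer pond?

Try the same pond with every well sealed under adhesive PCR film. Loosely lidded wells lose liquid even while touching the reservoir, which lowers broth titres and can abolish recovery from soft agar. Phages enter without evaporation pulling them upward, and restricted air does not prevent enrichment.

Seed about 10^5 CFU/mL in medium with 1 mM CaCl2, keeping both formats. Press film onto every rim, leaving no vents and keeping pressure off the membranes. Rest the plate on the water in a lidded tray, wrap the joint with Parafilm, shake gently for an hour, and incubate overnight.

First try this with a known coliphage at 10^6 PFU/mL in the reservoir. Divide well titre by reservoir titre: about one without cells shows passage, and well above one with cells shows amplification. Compare starting and final volumes, and fix the seal if wells shrink.

The evidence on covers is narrow, and the loss could be evaporation, drainage or both. Breathable film would allow both, so validate it before substituting it.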